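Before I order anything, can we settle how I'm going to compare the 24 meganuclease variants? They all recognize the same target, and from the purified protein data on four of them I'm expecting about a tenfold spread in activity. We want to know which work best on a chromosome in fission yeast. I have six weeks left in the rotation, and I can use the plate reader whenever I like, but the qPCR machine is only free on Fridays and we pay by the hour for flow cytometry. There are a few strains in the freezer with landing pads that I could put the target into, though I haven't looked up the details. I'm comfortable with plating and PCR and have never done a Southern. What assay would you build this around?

I'd build it around a single strand annealing reporter, scored by plating. Put the target between two overlapping, inactive halves of ura4, sharing a few hundred base pairs, so that cutting and repair give Ura+ cells. That should resolve a tenfold spread cheaply, and unlike a killing assay, it doesn't mistake toxicity for activity.

Look up the landing pads today. You want a sequenced or easily verified site away from telomeres and centromeres, in a ura4-D18 leu1-32 background. Ask whether anyone already has a suitable repeat cassette before ordering one.

- In weeks one and two, integrate and verify the reporter, and clone the variants into one vector, such as pREP41. Keep everything on 15 µM thiamine.
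- In week three, pilot your four characterized variants with an empty vector or dead enzyme. Wash out thiamine and sample at 0, 16, 20, 24 and 30 hours. Choose a time when the best variant is still well below its plateau, because saturation makes good enzymes look identical. If it's too fast, use pREP81.
- In weeks four and five, test all 24 using three independent transformants each, with the same reference variant in every batch. Induce in deep well plates with uracil present, then plate dilutions with and without uracil, including thiamine to stop expression. Score the Ura+ fraction minus its starting value.
- In week six, repeat the best few and confirm the repair product by PCR.

Use the plate reader to match starting densities and to follow growth of each variant in a strain without the target, which reveals off-target toxicity. Treat differences under about twofold as ties, since plasmid copy number varies.

If the reporter isn't ready by week three, fall back on a bare target between essential genes, with no flanking direct repeats, and compare induced growth curves against the no-target strain. That's coarser, but will separate strong from weak. Avoid a pad near a dispensable chromosome end, where cells can replace the cut end by recombination and keep growing, making a good enzyme look inactive. One Friday of qPCR across the site can support the finalists, and you won't need flow or a Southern.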